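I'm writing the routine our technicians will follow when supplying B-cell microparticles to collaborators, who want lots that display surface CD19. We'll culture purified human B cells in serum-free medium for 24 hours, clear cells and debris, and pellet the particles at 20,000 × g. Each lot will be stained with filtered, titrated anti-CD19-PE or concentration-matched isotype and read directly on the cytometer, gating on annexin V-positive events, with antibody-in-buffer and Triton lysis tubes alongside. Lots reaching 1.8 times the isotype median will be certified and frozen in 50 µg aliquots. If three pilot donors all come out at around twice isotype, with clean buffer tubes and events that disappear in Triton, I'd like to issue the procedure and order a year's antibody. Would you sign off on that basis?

CD19 is a reasonable thing to expect on particles shed by purified B cells, so my concern is whether twice isotype demonstrates it. Antibody aggregates could mimic particles, but the reagent is filtered and the buffer tubes are clean. Precipitates in the calcium-containing annexin buffer should survive Triton, and these events vanish. Serum vesicles are excluded by the medium. I'm satisfied that these are membrane particles from the culture.

That doesn't tell me why they carry PE. With very little antibody, I would miss the few CD19 molecules a small particle can hold. With a lot, specific binding saturates while nonspecific binding and free dye background keep rising. Titration finds the best separation from isotype, but cannot show that the separation is due to antigen. On a bright cell, a twofold difference in stickiness or labelling between two conjugates would hardly matter. Here it would account for the whole signal, and matching concentrations does not match those properties.

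Could the other controls catch that? Annexin V selects phosphatidylserine-exposing membranes, including material from dying cells, which tends to bind antibodies nonspecifically and is plausible after 24 hours without serum. Antibody stuck to such a particle would be absent from the buffer tube and disappear in Triton, exactly like antibody bound to CD19. Three agreeing donors don't resolve it either, because a difference between reagents would repeat in every donor. Raising the cutoff would reject the pilot lots without explaining them, while 1.8 risks certifying any sufficiently sticky vesicle.

I haven't shown that the signal is false, but it is the one property being certified, and testing it is cheap compared with a year's supply. I would not sign off yet, and I'm confident about that. I would first prepare particles the same way from CD19-negative cells, such as the donors' T cells, and stain them with the same two reagents at matched particle counts and comparable scatter. If they sit near isotype while the B-cell particles stay clearly above them, I would issue the procedure and order. If they also approach twofold, this assay cannot certify CD19.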